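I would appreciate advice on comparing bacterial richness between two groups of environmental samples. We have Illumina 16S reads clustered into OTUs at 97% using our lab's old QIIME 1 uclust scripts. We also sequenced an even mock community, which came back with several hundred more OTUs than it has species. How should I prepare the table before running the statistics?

Natural communities contain many rare members, whereas an even mock contains none. A cutoff raised until the mock looks right can therefore delete much of your real diversity. Begin mildly, removing OTUs under 0.005% of the whole table's reads, and examine how nearby thresholds affect your environmental samples too. Should the mock still be several-fold too rich, look for undetected chimeras and contamination, and replace uclust, which can itself leave hundreds of spurious OTUs. Reprocess every sample with mothur, UPARSE or a denoiser, all of which usually leave far fewer.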